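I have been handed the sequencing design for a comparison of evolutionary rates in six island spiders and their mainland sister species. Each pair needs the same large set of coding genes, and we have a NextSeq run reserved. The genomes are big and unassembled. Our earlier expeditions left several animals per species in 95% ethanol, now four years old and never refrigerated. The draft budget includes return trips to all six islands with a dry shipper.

Sequence cDNA from the existing specimens before booking any travel. That is my recommendation because spiders can retain usable RNA through years in strong ethanol, enough for thousands of shared single-copy genes. Assembly works from overlapping fragments on a NextSeq too, though I must check recovery at our read length. I will spare vouchers, pulverize a few whole animals over liquid nitrogen, purify RNA with TRIzol and glycogen, and amplify cDNA from good extracts. BUSCO scores around 90% would justify continuing, leaving costly trips for species that keep failing.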